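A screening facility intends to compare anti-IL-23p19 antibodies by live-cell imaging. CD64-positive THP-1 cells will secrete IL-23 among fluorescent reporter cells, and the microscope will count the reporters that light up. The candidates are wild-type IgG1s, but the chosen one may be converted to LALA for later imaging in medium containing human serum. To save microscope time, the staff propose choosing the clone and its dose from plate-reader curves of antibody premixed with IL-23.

Question 1. What would the plate-reader curves fail to reveal?

They would hide the cost of conversion. Wild-type and LALA versions neutralize premixed IL-23 equally, but with these producers present the wild type is some 5 to 20 times more potent, owing to its ability to bind Fcγ receptors. That ratio compares the two within co-culture. It could reflect a gain by one, a loss by the other or both, so neither dose can be read off a premix curve.

Question 2. What should the facility run?

Prepare matched wild-type and LALA versions of each candidate. As a starting point, prime THP-1 cells overnight with 10 ng/mL IFNγ, then combine 250,000 of them with 20,000 reporters, antibody and 8 µg/mL R848 per well of a 96-well plate. Check that reporters can be resolved at that density. In parallel, premix the same dilutions with conditioned medium and add them to the same reporter line. Keep each pair on one plate, include isotype and antibody-free wells, and dilute widely enough to reach both plateaus. Image the co-culture when the antibody-free signal peaks, trying about 16 hours first, and the premix at about 5 hours, adjusting for the fluorescent reporter. Fit the curves and divide the LALA IC50 by the wild-type IC50 in each assay. Repeat with human IgG at the intended serum level, since competition might erode the advantage.

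Question 3. Must the staff explain a gap before choosing?

No. Antibody held on producers, probably by CD64, may catch IL-23 as it emerges, or the producers may ingest and remove antibody-bound cytokine. Either account leads to the same choice, which rests on the measured curves. If the formats separate only in co-culture, the staff should select the clone and dose there, with human IgG present and in the Fc format they will finally use.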